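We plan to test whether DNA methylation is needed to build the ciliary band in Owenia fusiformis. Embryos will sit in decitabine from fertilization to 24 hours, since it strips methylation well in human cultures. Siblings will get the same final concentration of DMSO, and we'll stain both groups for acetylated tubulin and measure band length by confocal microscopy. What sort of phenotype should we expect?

Best answer: People will ask about DMSO affecting cilia, but your matched siblings cover that. The weak link is that your evidence for the drug comes from one kind of cell and you're applying it to another. An inhibitor's reputation says little about whether a new organism will tolerate it, or whether the damage it causes there will have anything to do with the process under study.

In your species, decitabine happens to block the first division. Expect no ciliary band, because there will be no larva. That can't show that band formation requires methylation.

Cytidine analogs are unpredictable in invertebrate embryos, and even another annelid is a poor guide. Decitabine strongly demethylates Platynereis when given after cleavage, though those larvae later die. In Owenia, 10 µM 5-azacytidine wrecks development with no detectable demethylation, while 50 µM zebularine gives a loss of about 4% and mostly small, immature larvae that keep their symmetry and gut.

Before booking the microscope, run zebularine at 10, 25, 50 and 100 µM next to GSK-3484862 at around 5 µM. The latter works well in Nematostella, but still needs testing in annelids. Count arrested embryos separately from patterned but underdeveloped larvae, and measure methylation by shallow enzymatic methyl sequencing in at least three crosses. Do your imaging at the lowest dose that gives a reproducible loss with the body plan intact, and allow for that loss being slight.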